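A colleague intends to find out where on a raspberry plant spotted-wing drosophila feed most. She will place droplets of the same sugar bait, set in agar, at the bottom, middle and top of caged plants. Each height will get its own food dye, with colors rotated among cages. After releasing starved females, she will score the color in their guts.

Run the experiment as she proposes. Agar's appeal is a concern when a bait is judged against a supposedly inert droplet, because these flies spend much longer on plain agar than on water. In her cages, every droplet has the same base and the comparison is between heights, so any appeal of the agar is common to all three. Rotating the dyes already balances color preferences.

Extra blanks would not help answer her question. She should compare the proportions feeding at each height, treating the cage as the replicate.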